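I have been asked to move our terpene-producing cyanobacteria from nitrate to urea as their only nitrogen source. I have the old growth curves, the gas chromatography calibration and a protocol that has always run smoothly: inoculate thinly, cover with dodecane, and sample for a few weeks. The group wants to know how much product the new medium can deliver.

The natural first move is to swap the nitrogen and keep everything else. But dodecane that cells tolerate on nitrate can stunt dilute urea cultures, costing more terpene later than it traps early. I need to recheck tolerance, so I will run both media in triplicate with dodecane added immediately, at 72 hours or never. If immediate addition depresses growth relative to the solvent-free flasks, I will delay it, provided total product per culture volume improves. The 72 hours comes from one strain, so it is only my starting point.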